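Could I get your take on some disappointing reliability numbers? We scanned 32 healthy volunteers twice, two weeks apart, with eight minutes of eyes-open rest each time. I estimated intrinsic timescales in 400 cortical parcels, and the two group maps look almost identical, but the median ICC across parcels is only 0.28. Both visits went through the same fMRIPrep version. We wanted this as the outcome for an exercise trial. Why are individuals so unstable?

Most likely, eight minutes is too little data. Autocorrelation estimates are noisy when a run contains few independent slow fluctuations, and 0.28 is unsurprising for single parcels. The group maps agree because averaging 32 people removes that noise, whereas ICC depends on stable differences between people, which may be small in healthy volunteers.

To check, compare the first and second halves of each run, then compare equally long halves across visits. If agreement is similarly poor, estimation noise dominates. If it is clearly better within visits, look at changes in drowsiness, motion and caffeine, and standardize time of day and preparation.

For the trial, I'd collect 30 to 40 minutes per visit over several runs. The Spearman-Brown formula predicts an ICC near 0.6 at 32 minutes, though that is optimistic if daily state matters. Keep scans about 48 hours after the last workout, and record pulse and breathing, since training can change BOLD timescales through cardiovascular effects.

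Before buying scanner time, use your existing data to try averaging parcels into a few prespecified networks and using lag-1 autocorrelation, which is often steadier than a fitted decay constant. Bootstrap the ICCs, because 32 people gives wide intervals. If a longer pilot still can't reach about 0.6, make timescale a secondary outcome.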